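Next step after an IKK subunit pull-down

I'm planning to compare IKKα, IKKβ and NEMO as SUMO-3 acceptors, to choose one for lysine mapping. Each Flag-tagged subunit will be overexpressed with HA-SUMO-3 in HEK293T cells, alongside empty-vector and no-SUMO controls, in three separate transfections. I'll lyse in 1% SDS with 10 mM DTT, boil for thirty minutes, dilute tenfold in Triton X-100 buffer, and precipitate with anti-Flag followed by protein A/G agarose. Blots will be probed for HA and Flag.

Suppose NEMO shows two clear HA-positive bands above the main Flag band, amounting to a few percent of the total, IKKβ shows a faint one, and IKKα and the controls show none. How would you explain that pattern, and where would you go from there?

Boiling in SDS inactivates SUMO proteases and separates noncovalent partners, so HA signal recovered with Flag and absent from the controls indicates SUMO-3 covalently attached to that subunit. NEMO's two bands probably carry one and two SUMOs, each adding roughly 15–20 kDa on the gel, either at separate lysines or as a short chain. A few percent is a normal yield for SUMOylation. With comparable Flag recovery, IKKβ is a weaker acceptor and IKKα is below detection.

Could overexpression be forcing the modification? It can raise the modified fraction, but all three subunits receive the same excess SUMO and respond very differently. You are also only choosing a candidate for mapping, which will use this same system. Endogenous modification is a later question and doesn't alter that choice.

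Take NEMO forward. Make lysine-to-arginine substitutions singly and in combination, starting with ΨKxE-like motifs and the known SUMO-1 acceptors K277 and K309 (human numbering), and look for loss of the HA bands at equal Flag recovery.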